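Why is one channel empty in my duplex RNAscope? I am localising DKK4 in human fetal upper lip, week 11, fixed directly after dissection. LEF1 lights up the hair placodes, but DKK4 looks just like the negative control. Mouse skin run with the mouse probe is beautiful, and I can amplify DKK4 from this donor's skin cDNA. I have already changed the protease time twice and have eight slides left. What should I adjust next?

Save your slides, because this is probably the correct result. Unlike their mouse counterparts, native human placodes show essentially no DKK4 by in situ hybridisation, although other WNT targets are switched on. Nobody knows why. Your PCR can pick up amounts too small to see in tissue.

You need two things to defend the negative. First, stain a neighbouring section for EDAR to confirm placode identity and RNA preservation. Second, prove that the human probe works, which your mouse slide cannot do. Split your next fresh specimen and grow the pieces on filters in DMEM with 5% fetal bovine serum at 37°C. Give one vehicle and the other WNT3A (250 ng/mL) with RSPO2 (500 ng/mL), then fix after about 20 hours.

Run everything together. Mouse skin should be strong, uncultured human skin blank, vehicle explants faint and treated explants clearly brighter. With that pattern, write "below detection", since trace or brief expression remains possible. Return to troubleshooting the probe and stimulation if the treated piece is empty too.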